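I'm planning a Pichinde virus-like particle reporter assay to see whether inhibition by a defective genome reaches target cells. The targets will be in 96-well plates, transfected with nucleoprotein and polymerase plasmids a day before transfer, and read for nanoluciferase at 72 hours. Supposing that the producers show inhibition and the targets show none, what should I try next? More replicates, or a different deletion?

Best answer: Look first at how hard you're driving the targets. Push any response hard enough and it stops reflecting influences that matter under gentler conditions. In drug-treated prostate cancer cells, knocking down the androgen receptor delays the formation of RNA-protein clusters called stress granules, but heavy stress hides the delay, probably by overriding the receptor's contribution.

Your helper plasmids could be that heavy push. With the related Tacaribe virus, they brighten targets but largely erase the interference, although less minigenome is packaged. Relief of competition for the proteins is the likely explanation. For Pichinde this is only a suspicion, but you might discard a deletion that works.

So divide the next supernatants between helper-transfected and untransfected cells, and compare signal with and without the defective genome within each set. Treat the untransfected cells as primary, provided that their control clearly beats background from producers without polymerase and declines on dilution. If they're too dim, scale the helper doses to well area, titrate them down, and repeat the dilution test before believing a negative.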